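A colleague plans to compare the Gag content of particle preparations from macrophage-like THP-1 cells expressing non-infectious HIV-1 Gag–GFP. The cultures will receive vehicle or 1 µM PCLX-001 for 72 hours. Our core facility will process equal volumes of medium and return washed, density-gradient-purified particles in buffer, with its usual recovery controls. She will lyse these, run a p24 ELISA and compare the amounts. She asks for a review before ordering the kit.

The concern with p24 measurements after myristoylation inhibition applies when whole supernatant is used to estimate particle release. In these cells, PCLX-001 raises that reading about threefold even as particles become undetectable, because the assay also counts soluble antigen. Someone starting with whole medium would need to pellet it through sucrose and blot for Gag.

Her samples, however, will be washed, gradient-purified particles. Soluble protein will have been removed before anything reaches the plate, so it cannot inflate the treated reading. ELISA is an appropriate way to quantify these preparations, and a further spin and blot would only repeat a separation that has already been done.

She should lyse samples as the kit directs, match the buffer in her standards and blanks, and choose dilutions that fall within the standard curve. Results should be expressed as particle-associated p24 per volume of starting medium, with readings under the assay's limit recorded as below detection. The plan is sound, and she should order the kit and proceed.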